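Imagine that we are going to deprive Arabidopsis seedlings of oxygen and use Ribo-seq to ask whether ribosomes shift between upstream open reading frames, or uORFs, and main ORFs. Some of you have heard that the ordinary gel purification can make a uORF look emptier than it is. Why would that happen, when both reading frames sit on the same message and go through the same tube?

Start with what we know. Arabidopsis ribosomes leave two sizes of footprint, and cycloheximide in the lysate doesn't prevent that. The smaller ones, around 21–25 nucleotides, likely come from ribosomes whose A-site is unoccupied. Cut at 27–36, and you throw them away.

Now, that loss can be uneven, because short footprints can be enriched across the first 25 codons or so. One lab, at least, also finds them dominant at stops and in leaders. Perhaps that leader pattern arises because a tiny uORF is nearly all beginning and end, but that's a hypothesis. So your ratio probably drops, though nobody has established that, and the drop could be trivial. Different labs get quite different amounts of short reads, usually small ones, which is why you test your own.

Take about 20–38 nucleotides from two or three replicates each of hypoxic and aerated seedlings. Count raw, in-frame reads on both ORFs, including starts and stops. Compute the ratio with all footprints, then with only the 27–36 nucleotide reads. If the hypoxia response holds steady, report it with your window. If it reproducibly changes, stay wide and report short, long and combined values.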